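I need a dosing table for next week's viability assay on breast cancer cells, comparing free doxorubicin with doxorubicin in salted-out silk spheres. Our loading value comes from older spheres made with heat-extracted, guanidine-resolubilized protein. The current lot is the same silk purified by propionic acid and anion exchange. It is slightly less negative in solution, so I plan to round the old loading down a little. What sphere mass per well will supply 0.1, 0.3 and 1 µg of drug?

A table built on that rounded value could overdose your wells and make the carrier look falsely potent. Despite its weaker charge in solution, acid-extracted silk with no guanidine exposure can assemble into spheres around twice as negative, carrying some 70% more doxorubicin. That estimate is too tentative to serve as a correction factor, so measure the lot you will use.

Give 1 mg of the new spheres an overnight incubation in 1 ml of 25 µg/ml aqueous drug. Centrifuge and measure the supernatant concentration, C, in µg/ml. Loading, L, is (25 − C) × 1 ml / 1 mg, less any drug lost in washes. Your wells then need 0.1/L, 0.3/L and 1/L mg of spheres loaded that way. Check the unloaded spheres' zeta potential in 10 mM NaCl, include matching masses of them as controls, and measure release in medium, since bound drug may not all reach the cells.

The new spheres may also be bigger and porous. Precipitation of the stock followed by guanidine thiocyanate resolubilization should recover the earlier morphology, but its effect on charge and L is untested, so determine both afresh.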